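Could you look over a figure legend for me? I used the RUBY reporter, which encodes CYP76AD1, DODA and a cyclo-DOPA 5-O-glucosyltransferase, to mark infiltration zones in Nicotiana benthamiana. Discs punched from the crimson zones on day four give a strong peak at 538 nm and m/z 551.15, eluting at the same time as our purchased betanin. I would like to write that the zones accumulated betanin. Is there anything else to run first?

People usually name this pigment from its mass and absorbance, which cannot reveal where the glucose sits. That matters when N. benthamiana receives no glucosyltransferase, because a host enzyme then probably makes the 6-O-glucoside, gomphrenin I, and both standards are needed.

Your cassette includes its own 5-O-glucosyltransferase, so the pathway leads to betanin, and your retention match agrees. You have nothing more to run. Keep the legend as planned, show the standard's trace beside the sample's, and report the retention time, mass and absorbance in your methods.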